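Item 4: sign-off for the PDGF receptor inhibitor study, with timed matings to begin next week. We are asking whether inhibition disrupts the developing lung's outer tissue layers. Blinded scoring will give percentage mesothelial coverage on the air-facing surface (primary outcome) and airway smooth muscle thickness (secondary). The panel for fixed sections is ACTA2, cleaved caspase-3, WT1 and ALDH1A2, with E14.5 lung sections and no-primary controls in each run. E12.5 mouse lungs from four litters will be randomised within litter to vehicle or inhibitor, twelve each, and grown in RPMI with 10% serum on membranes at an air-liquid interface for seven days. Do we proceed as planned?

At E12.5 the mesothelium is a thin, immature sheet, and the primary outcome depends on its still being present and recognisable a week later. Its cells could stay in place, die, spread onto the membrane, or move inward and become mesenchyme. They could also remain on the surface while losing WT1 and ALDH1A2. Serum, exposure to air and separation from the chest cavity could encourage several of these changes without any inhibitor. The two markers offer limited independent reassurance, because WT1 helps regulate ALDH1A2 and both may fall together.

Randomising within litter handles differences in starting stage, and blinding handles scorer bias. The E14.5 sections and no-primary controls will expose failed staining and secondary antibody background. However, those sections come from lungs that developed in the embryo, so they cannot show that cultured lungs retain a mesothelium. Cleaved caspase-3 at day seven will miss cells that died and were cleared earlier, while ACTA2 can reveal a smooth muscle-like state without showing where the cells came from.

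The main risk is therefore that vehicle lungs finish with little scorable mesothelium. The concurrent controls would reveal this, but only after all 24 lungs had been spent, leaving no room to detect disruption. Any difference might also reflect the drug altering a culture-induced change, since PDGF signalling can promote mesenchymal transition and migration. Smooth muscle thickness could remain measurable, but would not rescue the primary question. The loss is not certain, and a small pilot can establish whether it occurs.

Before committing the four litters, use next week's first mating for a vehicle-only pilot. Fix lungs at days zero, two, four and seven, and score the air-facing surface with the existing panel. If coverage remains substantial and consistent at day seven, proceed as planned. If it declines badly, move the endpoint to the latest time with well-preserved coverage, or revise the culture conditions before testing the inhibitor if it is already lost by day two.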